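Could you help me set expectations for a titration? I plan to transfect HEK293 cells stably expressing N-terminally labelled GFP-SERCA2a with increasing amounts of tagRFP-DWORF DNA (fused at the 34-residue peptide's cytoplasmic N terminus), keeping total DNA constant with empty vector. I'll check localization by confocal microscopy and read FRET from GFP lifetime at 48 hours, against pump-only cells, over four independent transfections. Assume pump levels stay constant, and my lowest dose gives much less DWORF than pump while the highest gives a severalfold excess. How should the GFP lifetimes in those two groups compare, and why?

I start from what shortens GFP's lifetime: an acceptor within roughly 10 nm. Both tags face the cytoplasm, so a pump bound to labelled DWORF can transfer energy, while an unoccupied pump decays normally. The mean lifetime therefore tracks the fraction of pumps with a fluorescent partner.

I wonder about tagRFP, which is about seven times the peptide's size. To erase the trend, it would have to largely prevent binding or membrane insertion. DWORF binds mainly through its transmembrane helix, the tag sits at the cytoplasmic end, and confocal imaging will reveal gross mistargeting. It could alter affinity or pump activation somewhat, but is unlikely to change the direction of this comparison.

What would I see without any binding? Acceptors crowded into the same ER membrane could still shorten the lifetime, roughly in proportion to their density. Specific binding should instead approach a plateau when plotted against each cell's red intensity. Crowding may add to the top-dose signal, so I would check that shape before attributing all of it to complexes.

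I expect a clearly shorter lifetime at the highest dose. At the lowest, most pumps have no partner, however tightly DWORF binds, so the lifetime should sit at or just below the pump-only value, roughly 2.5 ns. With a severalfold excess, many more pumps are occupied, and my rough estimate is a drop of a few tenths of a nanosecond, levelling off as binding saturates.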